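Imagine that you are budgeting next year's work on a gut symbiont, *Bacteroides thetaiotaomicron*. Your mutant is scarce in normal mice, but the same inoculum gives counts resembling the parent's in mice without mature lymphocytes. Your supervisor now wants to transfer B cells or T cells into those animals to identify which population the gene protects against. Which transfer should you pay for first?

Hold off on both, because each assumes something you haven't shown. A mutant that simply attaches badly might also reach normal numbers when an undefended host receives plenty of it. We have little evidence on how widespread that is, so spend first on checking. Give the deficient mice each strain at your original dose and in tenfold steps downward. If a gap opens while the parent still colonizes reliably, lymphocytes cannot be the whole explanation. If equality lasts to near the parent's threshold, and the defect in normal mice appears with adaptive responses, fund the transfers.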